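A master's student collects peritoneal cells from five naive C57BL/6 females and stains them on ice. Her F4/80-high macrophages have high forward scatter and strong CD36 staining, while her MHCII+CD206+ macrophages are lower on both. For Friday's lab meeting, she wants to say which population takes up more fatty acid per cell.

She should measure BODIPY C16 uptake for 20 minutes at 37 °C and compare subsets within each mouse.

1. Which population should she expect to lead? The MHCII+CD206+ cells should, although size and cold CD36 staining suggest the opposite.

2. Why might her stain mislead? It misses internal receptor, and MHCII-high cells gain surface CD36 during an incubation this long and warm. Whether trafficking causes their greater uptake remains unproven.

3. What would predict the order better? Intracellular CPT1A, mitochondrial potential and Cd36/Pparg transcripts all favor the smaller cells.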